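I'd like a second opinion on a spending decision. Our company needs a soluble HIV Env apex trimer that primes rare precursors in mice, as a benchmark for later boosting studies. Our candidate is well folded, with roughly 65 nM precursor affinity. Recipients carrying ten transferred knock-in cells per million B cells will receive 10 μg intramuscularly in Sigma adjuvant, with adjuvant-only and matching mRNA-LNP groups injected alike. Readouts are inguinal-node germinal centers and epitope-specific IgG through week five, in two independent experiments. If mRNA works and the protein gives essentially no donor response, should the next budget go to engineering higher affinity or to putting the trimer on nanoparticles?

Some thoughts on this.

Both investments presume that the protein reached responding lymph nodes with adequate adjuvant support and still failed to recruit the precursors. Ten cells per million is a demanding frequency, at which affinity and valency matter, but 65 nM on a well-folded trimer is a credible priming affinity. Success with mRNA would show that the transferred cells are present and can respond to this epitope. Two experiments running through week five make chance or a mistimed sample less likely.

The comparison does not isolate antigen design, however. Injecting both groups alike does not give them equivalent exposure. Lipid nanoparticles work well from muscle, provide their own adjuvant activity and sustain antigen production for days, with added avidity if the encoded trimer is membrane anchored. The protein arrives as a single bolus in an oil-in-water emulsion that offers little sustained release. Sigma adjuvant is commonly given intraperitoneally or subcutaneously in mice, and performance by those routes need not carry over to a small intramuscular injection, especially when very few precursors pass through any one node while intact antigen lasts.

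Sampling could compound this, since hindlimb muscle can drain mainly to popliteal and iliac nodes. Absent epitope-specific serum IgG would argue against a strong response hidden elsewhere, but would fit poor delivery just as well as poor design. Competition from host cells recognizing the exposed trimer base is also possible, though it should leave vigorous host germinal centers.

The next budget should go to neither redesign yet. There is a substantial, though unproven, chance that the existing trimer will prime when delivered differently. Run a small comparison of the current regimen against the same dose given subcutaneously near the tail base, in Sigma and in a saponin adjuvant, scoring total and donor germinal centers in inguinal and iliac nodes. Rescue would supply the soluble benchmark directly. Only strong host responses that still exclude donor cells would justify moving to nanoparticles.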